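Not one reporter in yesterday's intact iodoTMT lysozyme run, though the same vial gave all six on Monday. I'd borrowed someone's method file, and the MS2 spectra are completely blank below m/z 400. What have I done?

You've almost certainly inherited an MS2 scan range that starts at m/z 400. The iodoTMT reporters sit at m/z 126 to 131, so they were never recorded. Your sample should be fine.

Check the scan range in the header of one of yesterday's MS2 spectra. Then set a fixed first mass of 100 to 120, since an automatic setting can move it above the reporters for high m/z precursors. Also confirm that the method uses HCD, because ion trap CID loses fragments below roughly 30% of the precursor m/z, which could also land near 400 for lysozyme.

Reprocessing won't recover the reporters, so you'll need to reinject. The safest route is to copy Monday's settings, including collision energy, from the method stored in that raw file, and check for all six peaks before queuing anything else.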